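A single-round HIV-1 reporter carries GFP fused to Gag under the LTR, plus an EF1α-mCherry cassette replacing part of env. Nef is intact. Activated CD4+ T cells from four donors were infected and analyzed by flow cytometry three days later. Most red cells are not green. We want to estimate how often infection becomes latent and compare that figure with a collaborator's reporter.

Start from what produces each color. Red requires transduction. Green also requires Tat to drive transcription and Rev to export unspliced RNA. Thus:

Active fraction = double-positive cells / all red cells.

The remainder includes both latent cells and cells that the vector leaves short of Tat or Rev. Since this cassette lies between the tat/rev coding exons, it can deplete both proteins with neither exon damaged. The remainder may therefore overstate latency.

It follows that the cassette belongs beyond both second exons, near the env/nef junction, although Nef is lost. Disable env by a separate internal deletion, retaining the splice sites, Rev response element, polypurine tract and 3′ LTR.

Next, larger inocula put more proviruses in each cell, probably supplying more Tat, so apparent latency falls with dose. Titrate both reporters, plot active fraction against percent red, and compare overlapping ranges. Both coordinates carry error, which calls for Deming regression.

Laboratories disagree about the placement effect, so test that premise: transfect reporter and parent, then measure spliced tat/rev relative to gag by RT-qPCR.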